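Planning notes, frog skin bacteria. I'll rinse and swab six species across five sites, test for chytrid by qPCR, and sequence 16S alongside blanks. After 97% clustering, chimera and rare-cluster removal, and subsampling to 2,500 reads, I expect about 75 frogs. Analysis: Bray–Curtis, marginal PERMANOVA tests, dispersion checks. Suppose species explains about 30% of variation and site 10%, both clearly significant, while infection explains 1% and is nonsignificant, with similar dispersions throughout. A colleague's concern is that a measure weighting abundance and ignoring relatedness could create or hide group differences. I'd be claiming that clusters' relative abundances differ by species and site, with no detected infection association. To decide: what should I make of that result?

Let's imagine our conclusion proved wrong despite clean blanks and similar dispersions, and ask what could have slipped through.

We can start with the dissimilarity measure. Bray–Curtis is driven mostly by abundant clusters and treats close relatives as entirely distinct. It could miss a shift among rare organisms, or show a large difference where frogs carry related bacteria. But our claim concerns the relative abundances of clusters, which is what it measures. UniFrac or a presence–absence measure could give different percentages because each asks a different question. To overturn our claim, the observed abundance differences would have to be spurious, and ignoring relatedness doesn't make them so. At 2,500 reads, the dominant clusters should also be estimated well enough.

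Next, could species simply be standing in for site? Blanks would not reveal that, and it would matter if each species came from its own pond. However, marginal tests assess each factor after accounting for the others. Heavy confounding would leave little unique variation for either, whereas we have about 30% and 10%, both clearly significant.

Finally, we could have missed an infection association because few frogs were positive, or because infection was concentrated in one species or site. That is plausible for a modest effect. With 75 frogs, 1% is roughly what a single uninformative predictor would explain by chance. This limits any claim that infection has no effect, but we are only saying that none was detected.

We can therefore take the result as it stands. Relative abundances of skin bacterial clusters differ by host species and, less strongly, by site, and similar dispersions support reading these as shifts in composition. We detected no infection association after accounting for both. We should name the measure and report how many frogs were infected, but the colleague's concern doesn't require a different conclusion.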